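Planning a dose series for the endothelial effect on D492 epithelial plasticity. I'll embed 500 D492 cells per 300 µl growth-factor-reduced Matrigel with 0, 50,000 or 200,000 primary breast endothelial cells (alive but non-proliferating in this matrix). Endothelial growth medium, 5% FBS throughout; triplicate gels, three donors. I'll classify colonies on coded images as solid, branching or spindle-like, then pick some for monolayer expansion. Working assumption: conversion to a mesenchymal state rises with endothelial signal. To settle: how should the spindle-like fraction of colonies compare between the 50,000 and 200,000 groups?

The spindle-like fraction depends both on how many D492 cells convert and on how many form colonies at all. At only 500 cells per gel, endothelial support is likely to improve survival and growth, so the higher dose could add solid and branching colonies as well as spindle-like ones. To erase a rise in the fraction, however, the extra support would have to recruit epithelial colonies enough to offset the increased conversion. General growth support would enlarge all classes, and nothing given suggests such a selective rescue. Counts of each class per 500 cells seeded will show whether it occurs.

Saturation is a second possibility. The two doses supply 100 and 400 endothelial cells per epithelial cell, which sounds ample, but the relevant quantity is the concentration of signal. These correspond to roughly 170,000 and 670,000 cells per ml of gel, with secreted factors also escaping into the overlying medium. Since the endothelial cells stay alive without dividing, the fourfold difference in source strength should largely persist. A flat result would require the response to be nearly maximal at 50,000 already. That is possible, but diminishing returns are a more reasonable expectation than a complete plateau.

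Endothelial cells could also be mistaken for spindle-like colonies, inflating the high-dose score. Because they do not proliferate here, they should remain single cells or small clusters, readily distinguished from expanding D492 colonies by a consistent size threshold.

Under the working assumption, the spindle-like fraction should therefore be higher with 200,000 endothelial cells than with 50,000, probably by less than fourfold, with a corresponding fall in the combined solid and branching share. The gels without endothelial cells should give few or no spindle-like colonies, and possibly few colonies of any kind. The dose series can proceed as planned.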